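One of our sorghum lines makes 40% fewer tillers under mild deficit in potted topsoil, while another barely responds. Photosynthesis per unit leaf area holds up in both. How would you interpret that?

I'd read it as a difference in how readily the lines restrain growth as soil dries. Bud outgrowth and leaf expansion usually slow before photosynthesis does, so the responsive line is probably limiting its canopy early. That can save water for grain filling in terminal drought but cost yield when stress is brief, so neither line is necessarily more tolerant.

I'd check three alternatives, in this order:

- The stress may be unequal, because a larger plant dries its pot faster. Compare weights before watering, and water more often if they differ.
- Development may just be delayed. Compare tiller counts at the same main-stem leaf number, and look at absolute counts, since a line that barely tillers has little to lose.
- Drying topsoil also gets harder, even when loosely packed, and supplies less phosphorus. Hardness alone can cut tillering in wheat and may do so in sorghum. Look for penetration resistance approaching 1 MPa or more and thicker roots in the dry pots. If you find them, compare the lines in moist sand with and without a surface load before blaming water shortage. Check shoot P too, and repeat with extra P if indicated.

Next run, use about eight pots per line and treatment, record tillers and leaf elongation twice weekly, and rewater half the dry pots while the controls are still tillering. A quick flush of tillers would support temporary bud arrest, though rewatering relieves both hardness and water shortage. Measure total leaf area and water use too, because steady photosynthesis per unit area can hide a large fall in whole-plant carbon gain.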